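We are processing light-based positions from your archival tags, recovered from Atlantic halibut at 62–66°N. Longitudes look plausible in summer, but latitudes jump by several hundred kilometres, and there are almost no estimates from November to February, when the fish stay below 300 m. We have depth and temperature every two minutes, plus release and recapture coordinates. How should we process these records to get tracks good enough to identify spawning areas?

I would build the tracks from depth and temperature in a hidden Markov model. Your gaps are normal: there is too little winter light at those depths, and light-based latitude fails near the equinoxes.

1. Correct clock and pressure drift. Discard the latitudes and keep clean summer longitudes, allowing about 1° of error.
2. Match daily maximum depth to EMODnet or GEBCO bathymetry on a roughly 5 km grid, allowing for the depth range within each cell.
3. Match temperature at depth to GLORYS or a regional model, starting with 0.5–1°C of error.
4. Where fish rest on the bottom for a tidal cycle, compare tidal phase and amplitude with TPXO.
5. Fit and smooth between release and recapture, adapting HMMoce or similar. Try diffusion of 10–100 km²/day, with resident and migrating states.
6. Search the raw winter depths for spawning rises. In females, expect abrupt ascents of tens of metres or more, about three to four days apart. Pool the position probabilities for those dates, weighting fish equally.

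Test accuracy by withholding recapture positions and predicting them. Expect to identify stretches of slope or basins, since position along a depth contour is poorly constrained. Without rises, call a site a wintering area until ripe fish or eggs confirm spawning.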